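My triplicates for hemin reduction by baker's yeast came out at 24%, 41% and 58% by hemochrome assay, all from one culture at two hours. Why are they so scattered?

My best bet is that the ferrous fraction changed during workup, since one culture should not vary that much. Air reoxidizes the hemochrome quickly, while the usual 40% pyridine reagent, put directly on cells, makes the signal climb, probably by releasing cell reductants. Leftover glucose can also reduce heme in alkali. Uneven sampling of settled yeast or aggregated hemin is the next suspect.

Put your results in reading order. Falling values suggest oxygen, and rising values suggest reduction in the reagent, though three points are only a hint. Then compare the post-dithionite A557 values. If those also scatter, look at sampling, extraction or turbidity.

The quickest test is to scan one sealed extract every two minutes for 20 minutes. If the peak falls, use thoroughly deoxygenated reagent and fill tightly stoppered cuvettes anaerobically. If it rises, wash the pellets in glucose-free anoxic buffer and extract each separately in 10% pyridine, 0.2 M NaOH for 1 to 2 minutes. Spin, bring only the supernatant to 20% pyridine, and read after the same short delay. Either way, make sure the reagent contains no ferricyanide.

For uneven totals, dissolve hemin fresh in 0.1 M NaOH, vortex the culture before each withdrawal, and spin the extracts clear. Measuring A557 minus A540 helps with baseline shifts, provided you use oxidized and fully reduced references.

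Next time, include cells given hemin only at extraction, which shows how much signal the workup creates. If that blank is large, shorten the delay and use fewer cells.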